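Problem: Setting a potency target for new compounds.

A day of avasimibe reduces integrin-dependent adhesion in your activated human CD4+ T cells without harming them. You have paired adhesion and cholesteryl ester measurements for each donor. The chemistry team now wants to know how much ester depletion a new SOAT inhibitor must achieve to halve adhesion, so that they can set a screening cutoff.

Caution: A cutoff read from these data assumes that ester loss caused the adhesion loss. Avasimibe also reduces glucosylceramide synthase (GCS) activity, so a cleaner compound could meet your target and leave adhesion intact.

Check: Evidence for this side activity is thin, so look for it under your conditions. Add free cholesterol and plasma membrane ceramide and hexosylceramide to the panel. Express hexosylceramide/ceramide relative to each donor's vehicle value, and treat a consistent drop as a warning. Then run the deciding adhesion assay, comparing vehicle, avasimibe, pactimibe at a non-toxic dose giving similar ester loss, and the selective GCS inhibitor eliglustat. Do not rely on D-PDMP, which can disturb other lipid pathways.

Action: If adhesion falls with pactimibe, its sphingolipids are normal and eliglustat does nothing, derive the cutoff from a pactimibe titration. If eliglustat works and pactimibe fails, set no ester cutoff and test GCS as the target by knockout. If both work, the avasimibe curve may overstate what SOAT inhibition can deliver, so use pactimibe to estimate that share.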